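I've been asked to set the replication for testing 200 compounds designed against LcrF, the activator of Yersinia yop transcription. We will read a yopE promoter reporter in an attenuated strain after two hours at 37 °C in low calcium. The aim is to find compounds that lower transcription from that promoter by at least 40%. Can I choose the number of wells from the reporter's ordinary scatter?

Seeking a partial effect makes me wonder whether the signal is free to move, since no replication rescues one that isn't. Immunologists face this when a densely tagged antigen makes one B cell population so dominant that a gene's effect on competition disappears from view.

That trouble requires a saturating step between the quantity wanted and the quantity read. There seems to be one when this reporter stands in for secretion: feedback probably needs about a 70% block, so finding 30–50% inhibitors calls for assaying secretion on everything.

But my target is transcription from the very promoter being read. A 40% fall in it needs no secretion feedback to become visible.

I'll therefore estimate scatter from vehicle wells, choose enough independent cultures to resolve a 40% decrease, and run the reporter screen with the usual density correction and unrelated-promoter control.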